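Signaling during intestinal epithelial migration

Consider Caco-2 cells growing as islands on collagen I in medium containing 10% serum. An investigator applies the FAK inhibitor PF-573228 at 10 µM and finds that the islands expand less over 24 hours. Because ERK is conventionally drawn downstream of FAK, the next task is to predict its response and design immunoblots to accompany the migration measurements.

A linear pathway predicts less phospho-ERK, and compensation by serum inputs predicts little change. A complete prediction must also admit overshoot. Under these conditions, phospho-ERK can exceed baseline within an hour and approach double the control level after a day, although FAK phosphorylation and movement both decline.

Collect lysates at about one hour and at the endpoint, alongside vehicle controls, because a single harvest cannot distinguish a sustained response from a reversal. Probe for phosphorylated and total forms of both kinases, and calculate:

Fold change = (phospho/total in treated cells) ÷ (phospho/total in time-matched vehicle).

Apply two-sided tests, with replication based on pilot variability. Assess the inhibitor's effectiveness from FAK-pY397, since abundant phospho-ERK is compatible with successful inhibition.

Lost negative feedback is a possible but untested explanation, and off-target activity is not excluded. A rise that persists across a dose series and with an unrelated inhibitor or knockdown supports an on-target effect.

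Findings differ among laboratories, with ERK phosphorylation falling or staying level in some other lines. Establish the direction at your own dose and culture conditions.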